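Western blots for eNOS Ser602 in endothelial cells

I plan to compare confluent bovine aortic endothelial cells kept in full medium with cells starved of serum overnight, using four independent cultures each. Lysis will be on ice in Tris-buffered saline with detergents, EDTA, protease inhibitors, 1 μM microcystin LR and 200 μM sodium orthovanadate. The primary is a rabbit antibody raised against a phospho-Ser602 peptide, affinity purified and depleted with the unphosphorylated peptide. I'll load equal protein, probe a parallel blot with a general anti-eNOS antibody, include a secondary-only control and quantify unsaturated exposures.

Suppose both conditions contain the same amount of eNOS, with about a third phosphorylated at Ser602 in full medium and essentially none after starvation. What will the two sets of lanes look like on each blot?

The phospho-specific signal depends on the amount of eNOS loaded, the fraction phosphorylated and the antibody's selectivity. If eNOS is roughly 0.01–0.1% of cell protein, a 20 µg lane contains 2–20 ng. One-third occupancy gives about 0.7–7 ng of phosphorylated protein, within ordinary western blot sensitivity.

Binding to unphosphorylated eNOS could produce a band in the starved lanes. For that band to reach even half the fed intensity, the antibody would have to recognize unphosphorylated protein a quarter as well as phosphorylated protein. Depletion with the unphosphorylated peptide removes precisely those antibodies. An illustrative residual reactivity of 1–2% would leave the starved band at only 3–6% of the fed band, so the contrast should survive.

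Phosphate could also be lost after lysis, particularly if microcystin, which binds its targets stoichiometrically, ran out. A lysate at 1–2 mg/ml contains very roughly 0.05–0.3 µM PP1 and PP2A catalytic subunits, so 1 µM is an excess. EDTA suppresses calcineurin and the magnesium-dependent phosphatases, and also stops kinases from adding phosphate in the starved lysate. It can complex vanadate, but vanadate mainly protects phosphotyrosine, so this matters little for a serine site. On ice, the original difference should be preserved.

The phospho-Ser602 blot should therefore show a clear band at about 135–140 kDa in all four full-medium lanes and little or no band in the four starved lanes. The general eNOS blot should show a band of the same size and approximately equal intensity in all eight lanes, since one phosphate adds only 80 Da and is unlikely to cause a visible shift. The secondary-only control should be blank at that position. Because the two antibodies have different sensitivities, the fed phospho band need not be a third as intense as the total eNOS band.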